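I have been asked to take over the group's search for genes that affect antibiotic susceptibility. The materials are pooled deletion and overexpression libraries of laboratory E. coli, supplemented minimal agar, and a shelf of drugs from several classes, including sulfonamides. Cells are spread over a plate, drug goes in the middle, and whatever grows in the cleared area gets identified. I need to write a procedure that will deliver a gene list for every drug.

These colonies arise where diffusing drug stops the parent but lets a particular mutant keep dividing. That mutant may still be badly slowed, while the lawn farther out grows freely. A finished lawn therefore cannot tell me when to read the zone. Two days is usually enough, but sulfonamide-resistant colonies can take about a week. If I read everything together on day two, I could lose those hits on every replicate.

1. I will spread about ten million cells per 10 cm plate. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). With 4,000 strains and a band of roughly 200 mm² just inside the edge, that gives about 60.

2. I will prepare parent-only plates for each drug and keep them at 37 °C as long as their library partners. They show what spontaneous mutation and fading inhibition contribute.

3. I will photograph everything at 48 hours and score sulfonamides on day seven. This is the step that matters most. Until then, an empty sulfonamide zone goes down as inconclusive. Normal growth without drug is no reason to shorten the wait, because the delay appears under the drug.

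4. For any unfamiliar drug or medium, I will count for at least a week and set the endpoint where library colonies minus control colonies levels off. Seven days rests on one species and medium, and the minimum is unknown.

5. I will sequence up to about 48 colonies per plate and call genes carried by at least two separate colonies.

6. I will mix each candidate 1:500 with its parent, repeat the assay for the same duration, and test four colonies from the zone. Recovering it three or four times is strong confirmation.

A zone still bare after a week means only that I detected nothing under these conditions. Tiny effects, essential genes and deletions that disturb neighbouring genes can escape me.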